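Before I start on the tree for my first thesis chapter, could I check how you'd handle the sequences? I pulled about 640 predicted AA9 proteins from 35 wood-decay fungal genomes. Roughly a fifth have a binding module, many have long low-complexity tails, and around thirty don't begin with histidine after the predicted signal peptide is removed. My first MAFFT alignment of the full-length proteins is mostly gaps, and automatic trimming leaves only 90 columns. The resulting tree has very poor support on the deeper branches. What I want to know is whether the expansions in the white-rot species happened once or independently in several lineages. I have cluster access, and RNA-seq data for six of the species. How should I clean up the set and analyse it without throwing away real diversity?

I'd build the tree from the catalytic domains alone, then reconcile it with a species tree. The tails and binding modules are probably causing most of your gaps. Locate the domain with the Pfam or dbCAN AA9 profile and extract it from the mature N-terminus, extending the hit where it misses the first histidine. Keep modules and tails as annotations. Retain one protein per locus and remove allelic duplicates, but don't cluster by identity, which erases recent expansions.

Inspect the thirty exceptions individually. Many will be wrong cleavage predictions or gene models, so look for a nearby histidine, rerun SignalP, and check the locus against your RNA-seq or a close homologue. Keep intact variants, since AA9 proteins with an N-terminal arginine occur naturally in wood-decay fungi. Set aside fragments covering less than about 70% of the domain for later placement with EPA-ng, and search the genomes with miniprot for missed copies.

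Add some characterized AA9s, including ascomycete ones, and align with MAFFT L-INS-i or E-INS-i. Check that the copper-binding histidines line up, and remove only columns with over 80 to 90% gaps, which should leave roughly 200 or more. Run IQ-TREE with model selection, 1,000 ultrafast bootstraps and SH-aLRT, treating 95 and 80 respectively as good support. Repeat with several seeds, untrimmed, and without the variants.

Build the species tree from single-copy BUSCO genes, then reconcile using GeneRax with a duplication and loss model, or ALE to account for gene tree uncertainty. One ancestral expansion predicts duplications on a shared branch, with each resulting clade containing several white-rot lineages. Independent expansions predict lineage-specific clusters. You may find both, and brown-rot losses can make ancestral retention look like expansion, so include outgroups and cross-check copy numbers with CAFE.

Deep support may stay poor with such a short domain. If so, reconcile the well-supported subfamilies separately, since your question depends more on duplications within them than on their branching order.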